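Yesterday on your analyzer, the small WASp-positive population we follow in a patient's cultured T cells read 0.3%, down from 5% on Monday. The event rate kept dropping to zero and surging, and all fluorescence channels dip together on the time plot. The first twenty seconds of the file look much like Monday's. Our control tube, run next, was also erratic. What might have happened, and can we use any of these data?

Most likely our analyzer had a partial clog or air in the fluidics. All channels dipping together, with an erratic control, indicates unstable flow, so please don't report the 0.3%.

The first twenty seconds may give a provisional result. Gate on time, check that scatter and fluorescence are steady, and look for at least 100 positive events. Confirm by repeating, since your control was also affected.

- We should check the sheath level and tube seal, purge the filter, run cleaner and water, then prime. Beads that still run erratically mean the instrument needs further attention.
- Filter your cells through 35 to 40 µm mesh, adding DNase if they are unfixed and sticky, and acquire slowly, control first.
- Yesterday's leftovers are worth rerunning if fixed and refrigerated in the dark. Otherwise, stain afresh.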